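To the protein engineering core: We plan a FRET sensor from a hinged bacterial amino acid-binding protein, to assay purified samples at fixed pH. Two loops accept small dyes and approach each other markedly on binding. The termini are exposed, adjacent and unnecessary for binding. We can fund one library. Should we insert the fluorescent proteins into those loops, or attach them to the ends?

Reply: Interference from cellular metabolites is the usual concern, but your purified samples avoid it.

What catches our attention is that two massive additions would sit on parts that must move. An attachment can block its carrier's normal contacts, so a failed construct may say more about placement than about the protein. Microbiologists meet this when tracking protein delivery into host cells: an enzyme reporter can hide delivery from one end of a protein yet reveal it from the other, possibly by masking a signal or disturbing folding.

Your insertions could likewise spoil folding or closure, leaving you to abandon a usable scaffold. That is a suspicion, since the direct comparison comes only from the ADP-binding protein ParM. To settle it for a loop construct, you would compare its ligand binding and closure with the unlabelled protein's.

With one library, choose the ends. Dye tolerance cannot vouch for whole proteins, and adjacent termini can give more hits than mobile loops, probably because FRET also senses fluorophore orientation. We would cross five donors with five acceptors, including native and circularly permuted forms, and record spectra at low and high ligand. We would retain clones whose peaks change reproducibly in opposite directions, then try three, five and seven residues in each linker.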